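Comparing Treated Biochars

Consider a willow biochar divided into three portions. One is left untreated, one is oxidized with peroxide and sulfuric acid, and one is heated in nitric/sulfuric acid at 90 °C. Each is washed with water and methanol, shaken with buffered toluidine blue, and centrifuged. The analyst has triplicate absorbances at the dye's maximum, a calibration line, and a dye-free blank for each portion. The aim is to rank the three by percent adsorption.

A ranking made directly from these readings could reward the harshest treatment for dye that never left solution. Heavily oxidized char can shed brown fragments despite thorough washing. These seem to associate with dye and displace its band to longer wavelengths by about 35 nm. For a band 80–100 nm wide at half height, that alone would cut the reading by roughly a third. Blank subtraction removes the brown background but leaves the displacement.

Validate each portion at the working pH, dose and contact time.

1. Inspect the centrifuged dye-free blank. Brown color is a warning.
2. Scan the blank, test supernatant and dye-only control. The corrected test band must match the control in position and shape, within replicate scatter.
3. Confirm that known dye additions to solid-free leachate respond like standards in buffer. This extra check rests on the inferred mechanism.

For portions that pass, adsorption is 100 × (C0 − Cf)/C0, with C0 the control concentration and Cf the residual concentration. Where the band moves, report the leaching and shift, declare adsorption unquantifiable by this assay, and leave that portion unranked.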